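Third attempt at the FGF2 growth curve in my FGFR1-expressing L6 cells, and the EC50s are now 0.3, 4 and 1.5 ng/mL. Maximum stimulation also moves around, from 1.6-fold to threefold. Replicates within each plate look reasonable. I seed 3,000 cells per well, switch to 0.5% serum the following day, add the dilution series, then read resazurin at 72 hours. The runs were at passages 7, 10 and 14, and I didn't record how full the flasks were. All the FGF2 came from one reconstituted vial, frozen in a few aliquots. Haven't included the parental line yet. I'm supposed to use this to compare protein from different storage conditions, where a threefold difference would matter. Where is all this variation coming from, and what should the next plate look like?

My first suspect is the state of the cells. L6 myoblasts start differentiating when crowded, and receptor expression can drift with passage. Either could shift both EC50 and maximum. Next is FGF2 handling, since it sticks to plastic, tolerates repeated thawing poorly and decays at 37°C. Finally, overgrowth or saturated resazurin could flatten the top of the curve.

Check your existing raw values first. If untreated wells vary while the plateau holds, background growth probably explains the changing fold stimulation. Also check that each fit has both plateaus, because otherwise its EC50 is unreliable.

For the next plate, I'd do this:

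- Compare a recovered early-passage thaw with your current culture, both harvested at 50 to 70% confluence.
- Seed 1,500 to 2,000 cells per well in the inner 60 wells, with PBS around the edge. After attachment, wash and rest overnight in 0.5% serum from one lot.
- Test your existing FGF2 against a freshly reconstituted vial on both cultures, using one plate per culture. Run nine fourfold dilutions from 100 ng/mL in triplicate, leaving six wells for untreated controls and cell-free blanks.
- Dilute in medium with 0.1% BSA in low-binding tubes, and freeze new stock as single-use aliquots with carrier.
- Read at 72 hours after checking for crowding and myotubes, using a fixed resazurin incubation within its linear range, usually one to three hours.
- Run parental cells on a separate plate to see how much of the response needs your FGFR1.

A difference between cultures points to the cells, so bank the early ones and use a narrow passage window. A difference between stocks points to the protein. If neither differs and top wells are crowded, shorten to 48 hours.

Your current 13-fold spread would hide a threefold loss across runs. For the storage study, put a reference stored at -80°C on every plate and report relative potency from parallel fits over three independent runs. First, confirm that a deliberately threefold-diluted reference reads as about one-third potency.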